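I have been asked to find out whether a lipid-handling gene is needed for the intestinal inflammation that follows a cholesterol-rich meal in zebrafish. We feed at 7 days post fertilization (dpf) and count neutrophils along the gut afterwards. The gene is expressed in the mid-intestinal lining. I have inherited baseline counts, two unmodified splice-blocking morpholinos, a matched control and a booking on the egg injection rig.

A quick round of egg injections could wrongly clear this gene, because the oligo will have largely worn off by the meal. I can deliver it later through the water. I would have expected endosomes to trap it, but specialized mid-intestinal enterocytes drink in luminal fluid, and enough reaches the RNA without gavage or a carrier.

I will put 6 dpf larvae in 20 µM morpholino for 24 hours, then feed them with the oligo still present throughout. Siblings get the control. My counts should focus on the uptake segment, since I cannot assume knockdown in the anterior gut, where much fat is absorbed.

Evidence for this route is thin, so I need my own measurement. I will order fluorescein-tagged target and control oligos, pool 50–100 intestines per group, sort the labelled cells and compare them by quantitative RT-PCR.

Any effect must survive the second oligo, a dose series and a fluorescent microsphere check of feeding and transit. Knockdown will be partial, so unchanged counts would send me to a mutant.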